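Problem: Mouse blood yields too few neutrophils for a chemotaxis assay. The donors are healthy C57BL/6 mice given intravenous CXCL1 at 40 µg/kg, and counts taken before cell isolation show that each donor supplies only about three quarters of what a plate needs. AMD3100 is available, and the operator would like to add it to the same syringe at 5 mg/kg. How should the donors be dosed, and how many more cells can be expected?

Solution: Use separate syringes. Inject AMD3100, wait 20 minutes, and then give CXCL1 intravenously. Although each dose is tolerated alone, the two given at once can rapidly kill healthy mice. Avoid back-to-back injections too.

Try the spaced schedule in a few donors by your intended routes, with humane endpoints agreed in advance. Watch continuously after CXCL1, and stop to reconsider dose, route and interval if distress appears. This check matters because evidence for the deaths is thin, results differ between laboratories, and the risk in unirradiated mice is unquantified.

To choose a harvest time, take small samples before dosing and one, two and three hours after CXCL1. Divide each absolute neutrophil count by that donor's baseline, and record both numbers. Confirm that the pair outperforms each agent given with a time-matched vehicle injection.

Expect about 10 to 14 times baseline, against about 8 for CXCL1 alone. The effects are roughly additive, so budget for double the yield at most. If any mobilizer will do, consider intravenous KRH3955 alone at 2.5 mg/kg.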